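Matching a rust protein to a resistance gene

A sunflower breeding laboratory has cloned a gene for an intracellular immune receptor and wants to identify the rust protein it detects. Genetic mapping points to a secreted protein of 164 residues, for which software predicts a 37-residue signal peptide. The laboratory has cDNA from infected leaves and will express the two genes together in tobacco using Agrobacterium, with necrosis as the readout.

Clone the entire coding sequence and test several versions together. Predictions beyond about 30 residues may overshoot, and losing just a few needed residues can abolish recognition. Full length alone is also unsafe, because some effectors are recognised only without their signal peptide.

Here, compare the full-length protein with deletions of 20, 26, 32 and 37 residues. To delete k residues, place a start codon before coding nucleotide 3k + 1. Reproducible, receptor-dependent necrosis with any version supports recognition. These lengths rest on limited evidence, so treat them as starting points.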